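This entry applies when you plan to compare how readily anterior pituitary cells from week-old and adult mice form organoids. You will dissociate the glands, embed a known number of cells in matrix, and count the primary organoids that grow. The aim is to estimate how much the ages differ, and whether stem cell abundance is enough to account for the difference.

1. Prepare both complete adult medium and reduced medium. Complete medium cuts day-seven yield with no detectable effect on adults, so using it alone hides part of the difference. This is known for primary C57BL/6 cultures and needs piloting elsewhere.
2. For reduced medium, add 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin to supplemented serum-free base. Check each addition, because neonatal formation largely fails when complete medium lacks any one.
3. Divide three or more independent preparations per age between the media, so that preparation quality cannot pass for a medium effect.
4. Match seeding and count on one day before passaging, to keep yields comparable.
5. Measure starting SOX2-positive fractions, and express yield per cell and per SOX2-positive cell seeded. Stem cells are three to four times more frequent in neonates, so a roughly fortyfold lead in reduced medium becomes about tenfold per stem cell.
6. Report both media, since the reduced recipe is tuned to neonates. Use reduced medium for the principal comparison.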